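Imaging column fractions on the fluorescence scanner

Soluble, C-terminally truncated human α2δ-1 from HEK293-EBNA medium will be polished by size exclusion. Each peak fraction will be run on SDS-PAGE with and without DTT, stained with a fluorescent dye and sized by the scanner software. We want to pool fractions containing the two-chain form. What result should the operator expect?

Expect an unexplained drop of about 20 kDa on reduction, from mostly uncleaved protein. Precise band sizing cannot establish cleavage.

1. Blot equally heated reduced and unreduced samples for δ, retaining 10–25 kDa products, because cleavage would release it. Expect it to stay in the main band.
2. Incubate with and without 10 mM DTT in PBS overnight at 4 °C, desalt, and compare by linear-mode MALDI-TOF in sinapinic acid to detect real mass loss. Expect essentially none.
3. Label the pool two-chain only if its main species loses both δ and the corresponding mass.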